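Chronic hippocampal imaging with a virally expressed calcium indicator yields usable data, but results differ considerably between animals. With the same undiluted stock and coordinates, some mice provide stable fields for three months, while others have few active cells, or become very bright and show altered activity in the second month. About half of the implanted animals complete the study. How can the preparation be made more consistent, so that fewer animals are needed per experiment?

Dilute the virus first. Bright cells with altered activity in month two suggest overexpression, and undiluted stock turns small delivery differences into large ones.

- Pilot 1:3, 1:10 and 1:20 in a few mice each, keeping the lowest dose that works for three months, often around 1 to 3 x 10^12 vg/mL.
- Use single-use aliquots, inject 200 to 300 nL at 50 nL/min, confirm the meniscus moves, and wait ten minutes before withdrawing.
- Standardize implant depth and timing, and screen at week four for filled nuclei and slow traveling waves.

If you express GCaMP6s or jGCaMP8s in dentate granule cells, the altered activity could be seizures. Check with weekly video EEG through month two, and consider GCaMP6f, which seems less likely to cause them.

Histology on the quiet animals will distinguish missed injections, implant damage and overexpression. If variability persists, switch to a transgenic such as Thy1-GCaMP6f, which is dimmer but more uniform and stable.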